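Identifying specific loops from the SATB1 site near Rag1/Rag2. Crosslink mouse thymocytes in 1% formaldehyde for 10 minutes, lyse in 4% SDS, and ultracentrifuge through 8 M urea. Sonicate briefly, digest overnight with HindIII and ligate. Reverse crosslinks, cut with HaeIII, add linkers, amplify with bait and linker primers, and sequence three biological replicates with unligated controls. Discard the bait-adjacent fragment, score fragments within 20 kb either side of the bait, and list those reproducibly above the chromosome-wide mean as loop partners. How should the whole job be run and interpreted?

HindIII cuts roughly every 3–4 kb, so the scoring window holds about a dozen fragments, against roughly 50,000 on chromosome 2. If that window captured just 1% of same-chromosome reads, its fragments would average about 40 times the chromosome-wide mean. Ordinary polymer proximity usually supplies considerably more, whereas a specific loop might add only a few-fold over local background.

Urea purification and sonication could reduce that background by removing loosely bound protein and breaking chromatin. However, they would have to erase nearly all of it, and close neighbours are the sequences most likely to remain covalently crosslinked in the bait's particle. Discarding the adjacent fragment removes only the worst digestion and religation artefacts. Unligated controls cannot reveal proximity ligation, and replicates reproduce it.

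As planned, nearly every mappable fragment in the window will therefore pass, with or without looping. Instead, digestion efficiency should be checked, duplicates collapsed using molecular barcodes, and a distance-decay curve fitted on each side over a megabase or more. Only reproducible peaks above that curve should be called, ideally confirmed with reciprocal baits. Contacts within 20 kb need a four-base primary cutter or Micro-C-type resolution, and attributing them to SATB1 requires comparison with SATB1-deficient thymocytes at a matched stage.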